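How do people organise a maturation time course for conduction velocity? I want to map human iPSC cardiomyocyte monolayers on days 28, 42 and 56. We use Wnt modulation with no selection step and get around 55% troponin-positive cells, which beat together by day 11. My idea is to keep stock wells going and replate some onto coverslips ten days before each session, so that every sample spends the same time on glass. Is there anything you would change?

Replate all the coverslips together on day 15, then map them after 13, 27 and 41 days on glass.

Your schedule dissociates cells on days 18, 32 and 46, so it changes age at dissociation along with age at recording. Unpurified cardiomyocytes lifted after around day 20 often settle into badly connected islands. Your two older groups could therefore conduct slowly because of their handling, hiding any gain from maturation. Equal recovery time does not fix that. Any single replating day from 12 to 18 is suitable, provided at least 10 days pass before mapping.

Use about 5 minutes of TrypLE at 37°C, and seed on Matrigel in RPMI/B27 with 10 µM Y-27632. Save undissociated wells for each time point so that you can compare velocity and maximum capture rate. Each sheet should follow every stimulus with intact wavefronts at both 60 and 100 bpm.

The day 20 boundary is approximate and comes from one laboratory. You can locate it in your line by replating on days 14, 18 and 24 and mapping them all on day 42.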